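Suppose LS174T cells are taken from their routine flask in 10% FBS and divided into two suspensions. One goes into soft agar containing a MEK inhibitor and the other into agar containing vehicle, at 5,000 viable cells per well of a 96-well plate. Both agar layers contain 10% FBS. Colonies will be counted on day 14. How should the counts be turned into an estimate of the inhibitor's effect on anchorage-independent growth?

A hasty ratio of colony counts can overstate a gain when its denominator has been depressed before plating. To see whether that could happen here, write the expected count as N × p, where N is the number of viable cells plated and p is the fraction that form colonies. With equal N, the treated count divided by the control count estimates p(drug)/p(vehicle).

That ratio describes a change from normal ability only if p(vehicle) is the line's normal value, and p can depend on the cells' history. There is anecdotal evidence that about five days in 3% FBS leaves LS174T growing poorly in agar, even when the agar holds 10%. A low-serum pretreatment would therefore call for a second untreated control, precultured in 10% FBS.

These cells, however, go directly from 10% FBS into agar. The vehicle arm is already both the serum-matched control and the normal baseline, so the two possible denominators are the same and no extra arm is needed. Divide the mean inhibitor count by the mean vehicle count, and report that ratio with its variation across independent experiments.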